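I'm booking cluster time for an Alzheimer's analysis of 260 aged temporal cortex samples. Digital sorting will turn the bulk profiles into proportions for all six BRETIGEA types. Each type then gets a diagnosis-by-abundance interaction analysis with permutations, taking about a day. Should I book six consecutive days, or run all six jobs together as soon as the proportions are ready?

All that computing rests on proxies that nothing in the schedule tests. An estimator finishes without complaint even if its inputs disagree, and later analyses inherit whatever arbitrary quantity comes out.

One of your jobs would rest on oligodendrocyte progenitor (OPC) markers, which barely track one another in this tissue. Expect a median correlation near 0.1, compared with 0.4–0.8 elsewhere in the panel. We don't know why. You could spend a day finding "OPC-specific" changes with no sound link to those cells, and permutations wouldn't expose that.

Book five jobs, together if you like, with a screening stage ahead of them. In that stage, take the median pairwise correlation of each type's top 100 markers. Rerun digital sorting 100 times on random sets of 50 from the top 500, or 25 from 250 for OPCs, and see how well the runs correlate. Discard types that fail both checks. That should leave neurons, astrocytes, microglia, oligodendrocytes and endothelium. Re-estimate proportions with just those, omit one as the reference wherever they enter together and sum to one, and then launch.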